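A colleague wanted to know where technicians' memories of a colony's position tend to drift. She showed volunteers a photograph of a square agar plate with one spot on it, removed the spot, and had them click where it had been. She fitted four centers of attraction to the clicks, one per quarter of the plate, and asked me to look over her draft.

Most reviewers would suggest moving the centers to the corners. That leaves four untested, and such fits can miss attractors as well as misplace them. I recommended serial reproduction instead. Start 500 random spots, and make each click a new volunteer's target for about 20 rounds, continuing until the distribution settles. Shared biases accumulate along the way. Smooth the endpoints with a Gaussian about 0.025 of image width, expecting graded concentrations toward edges and corners. Any count should come with its viewing time and smoothing width, because either can change it.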